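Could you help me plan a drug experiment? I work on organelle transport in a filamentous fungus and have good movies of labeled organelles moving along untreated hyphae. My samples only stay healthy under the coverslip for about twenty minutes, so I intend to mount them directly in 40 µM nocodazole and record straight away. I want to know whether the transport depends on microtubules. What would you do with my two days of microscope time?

Movies like these capture whatever tracks survive the first minutes of exposure, so transport can continue on leftover bundles. Podospora anserina keeps bundles even at 175 µM and needs about 350 µM for immediate clearing.

Spend day one titrating. From a 33 mM stock in DMSO, prepare roughly twofold steps from 30 to 350 µM, with matched solvent controls. Mount a fluorescent tubulin strain exactly as planned. On day two, film transport at the lowest dose that removed bundles in time. Laboratories report mixed results, so let your own tubulin images decide.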